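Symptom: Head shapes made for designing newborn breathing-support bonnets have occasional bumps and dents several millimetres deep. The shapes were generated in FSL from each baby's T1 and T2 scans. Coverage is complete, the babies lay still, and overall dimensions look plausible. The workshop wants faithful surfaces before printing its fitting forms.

The telling detail is that newborn T2 images went into the surface fit. They can substantially worsen Betsurf's scalp outline, perhaps because they show skin poorly. Rebuild from T1 only, using the threshold that maximises w0 × w1 × (m0 − m1)², where w is the proportion and m the mean brightness of voxels on each side. Fill the mask in three planes and take its border. This usually leaves smaller extreme defects than even T1-only Betsurf. Evidence is sparse, so compare both with hand outlines, especially their largest deviations, before printing.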